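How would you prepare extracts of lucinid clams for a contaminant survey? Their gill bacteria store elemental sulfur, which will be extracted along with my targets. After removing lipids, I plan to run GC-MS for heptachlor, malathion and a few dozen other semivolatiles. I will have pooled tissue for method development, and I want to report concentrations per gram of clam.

I'd begin with copper granules. EPA's warning about copper powder sends many pesticide analysts straight to tetrabutylammonium sulfite, yet coarse, activated copper leaves about 80–90% of heptachlor and malathion, and fewer semivolatiles suffer heavy losses than with sulfite. Those findings apply to standards in clean solvent, so you must check clam extract at your own concentrations.

Take 10–40 mesh metal of at least 99.9% purity and activate it with concentrated hydrochloric acid. Wash with ultrapure water, methanol and dichloromethane, three times apiece. Feed it into the extract roughly half a teaspoon at a time until fresh metal stops changing color. Leave it refrigerated overnight, adding more if discoloration resumes.

Put three extracts spiked at working levels, an unspiked extract and a blank through this treatment. Recovery is spiked minus unspiked, divided by what you added. Allow for matrix in the calibration, since tissue residues can boost the signal and disguise a loss.

Use copper if the recoveries serve your purpose and the sulfur peak at m/z 64 and 256 is gone. Should either check fail, run sulfite on another aliquot and pick the better cleanup, considering both median and lowest recoveries.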